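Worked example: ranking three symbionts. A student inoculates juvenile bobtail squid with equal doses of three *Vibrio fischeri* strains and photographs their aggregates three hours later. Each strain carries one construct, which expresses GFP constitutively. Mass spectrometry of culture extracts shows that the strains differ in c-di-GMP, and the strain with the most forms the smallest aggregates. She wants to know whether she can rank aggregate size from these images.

She can. Size comparisons become suspect when the bacteria carry a c-di-GMP biosensor, because the strain that induces it most may aggregate abnormally in the host. Morphology must then come from separate animals given plainly labeled bacteria. Here, constitutive GFP is already the only label, and c-di-GMP was measured in extracts, so no strain bears an induced sensor. She should outline aggregates by one consistent rule, record area and number per animal, include zeros, and compare the strains as usual. The small aggregates should be reported as observed.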